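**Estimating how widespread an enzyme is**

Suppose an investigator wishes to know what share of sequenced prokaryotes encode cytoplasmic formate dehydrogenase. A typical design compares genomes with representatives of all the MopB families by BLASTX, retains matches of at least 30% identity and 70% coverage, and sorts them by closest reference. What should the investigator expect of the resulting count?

The count may be too high. Sequences without the metal ligand, such as apparent Nqo3/NuoG subunits of complex I, can be sorted into formate dehydrogenase even though their own family is represented. Shared structure may explain this, but some cases could reflect misalignment or selenocysteine read as a stop. The evidence is slight, and no expected percentage can be given.

The investigator can find out directly with a short script, although its gain in accuracy is not established. Translate all hits, the strongest included, and align them with references. Reserve those incomplete between the N-terminal iron-sulfur cluster and the ligand. Then read the ligand position, accepting cysteine or selenocysteine for formate dehydrogenase and treating in-frame UGA as a candidate. Other families need their own rules: NarG uses aspartate, DorA/TorA uses serine, and AioA/IdrA has no protein ligand.

Where failures are rare, remove them and report. Where they are common, examine the surroundings of a few dozen. Reassess translation and alignment for hits near formate dehydrogenase partners or selenocysteine machinery. Reject those near nuo genes, try an expanded reference set, and repeat the count before publishing it.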